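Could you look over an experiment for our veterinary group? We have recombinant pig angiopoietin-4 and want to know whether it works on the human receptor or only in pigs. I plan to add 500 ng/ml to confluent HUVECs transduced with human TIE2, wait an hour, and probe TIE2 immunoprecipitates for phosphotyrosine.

Reading a faint band as a species barrier can mislead you, because mouse Angpt4 blots weakly in these cells while activating junctional TIE2. Whether pig protein behaves similarly is unknown, so check directly.

Keep your treatment, add unstimulated and ANGPT1 controls, and stain for phospho-Tyr992 and total TIE2. Measure their ratio by confocal microscopy at a few hundred junctions per condition, sampling cells randomly across repeats.

If the ratio exceeds unstimulated levels, conclude that it activates human TIE2. Otherwise, withhold any species claim until you have tested HUVEC spheroid lumen enlargement and pig cells.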